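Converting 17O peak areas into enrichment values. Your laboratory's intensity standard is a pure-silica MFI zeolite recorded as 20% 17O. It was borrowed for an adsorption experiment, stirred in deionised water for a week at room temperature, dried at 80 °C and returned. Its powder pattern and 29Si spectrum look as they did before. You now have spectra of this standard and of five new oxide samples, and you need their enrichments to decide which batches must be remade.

A direct ratio against the recorded 20% would probably overstate every enrichment by about half, so poor batches could pass. The standard has almost certainly lost label.

Pure-silica zeolites exchange oxygen with liquid water even when they are hydrophobic and show no silanols by cross-polarisation. A little water enters without filling the pores, and Si–O–Si bonds break and re-form within hours. The structure survives, so diffraction and 29Si NMR can miss the change.

1. Estimate the exchanged fraction, f = (x − x0)/(xw − x0). Here x0 and x are the initial and final framework isotope fractions, and xw is that of the excess water. A week of stirring replaces roughly 10–50% of the oxygen, depending on the framework, and about a third in MFI. Do not scale this linearly with time, because exchange can level off.

2. Predict the effect. Ordinary water leaves about 1 − f of the signal per milligram. For f = 0.35, the standard is near 13%, and your results would be 1.5 times too high. This estimate is inferred from limited uptake data, so it cannot serve as a calibration.

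3. Recalibrate, which is the step that matters most. Weigh the dried powder and a standard of known enrichment that has stayed dry. Record short-flip-angle 17O MAS spectra under matching conditions. Multiply the known enrichment by the ratio of mass-normalised areas, borrowed over dry, correcting for any difference in oxygen content. Allow several percentage points of uncertainty.

4. Budget 1/(1 − f)² times the original scans, about 2.4 times here, for the same signal-to-noise ratio.

5. Confirm that the label is in Si–O–Si sites by triple-quantum MAS, which excludes mobile water. Use 29Si NMR and diffraction only to assess damage.

6. Recalculate all five enrichments, and remeasure borderline batches before deciding.

7. Store the standard dry and lend unlabelled material for aqueous work. If wetting is unavoidable, first test a small portion with the same duration, agitation and drying.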